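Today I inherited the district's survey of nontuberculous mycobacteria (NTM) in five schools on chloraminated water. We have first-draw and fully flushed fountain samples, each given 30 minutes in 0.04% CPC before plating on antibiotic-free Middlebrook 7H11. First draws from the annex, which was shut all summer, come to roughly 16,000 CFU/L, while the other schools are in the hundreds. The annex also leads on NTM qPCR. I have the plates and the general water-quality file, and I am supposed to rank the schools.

A colony appears on these plates whenever something survives CPC and can grow on Middlebrook. In clean tap water, I'd expect roughly three quarters or more to be NTM. After a summer of bacterial regrowth, surviving competitors could push that below a tenth. NTM may have multiplied too, so the annex's qPCR could be right while its colonies are mostly other organisms.

I'll look up the heterotrophic counts first. Thousands per millilitre would make me suspicious, though that is only a rough guide.

The ranking has to wait for identification. From every sample I'll subculture at least 10% of colonies, chosen randomly, then use bead-beating extraction and MALDI-TOF with a mycobacterial library and positive control. Unknowns get acid-fast staining or sequencing, and failed subcultures get their own column. Each sample's presumptive CFU/L is then multiplied by its own ratio of NTM to isolates analyzed.

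I'll show both counts and the number analyzed. Should the annex drop despite its qPCR, I'll flag its culture as compromised, because overgrowth can conceal NTM.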